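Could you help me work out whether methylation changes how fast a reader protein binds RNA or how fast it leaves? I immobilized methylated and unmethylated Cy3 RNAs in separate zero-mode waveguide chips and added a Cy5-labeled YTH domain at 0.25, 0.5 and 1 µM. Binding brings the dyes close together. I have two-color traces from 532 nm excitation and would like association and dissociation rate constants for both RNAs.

Your rates depend on correct event boundaries, so settle those first. Protein adsorbed in a waveguide adds drifting Cy5 signal even at 532 nm, while Cy3 stays level. Efficiency thresholds, or a two-state hidden Markov model on efficiency, then invent events and fuse real ones, distorting both rates.

1. Apply background and bleed-through corrections, and cut out donor blinks and bleaching.
2. Find each RNA's unbound donor intensity, D0, as its upper plateau's median.
3. Convert acceptor A and donor D into **M = A × (D − D0)²**, which makes the call depend on donor loss.
4. Threshold each trace separately, in the gap between near-zero values and unmistakable binding. Check that events start and finish with opposing steps in the two colors.
5. Fit the dwell times, allowing for truncated intervals. For simple binding, k_off is the reciprocal bound lifetime, and k_on is the slope of reciprocal unbound lifetime against concentration.

This classifier has had little validation. Before comparing RNAs, verify that bound lifetimes hold steady across your titration and that a nonbinding RNA stays essentially eventless with 1 µM labeled protein.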